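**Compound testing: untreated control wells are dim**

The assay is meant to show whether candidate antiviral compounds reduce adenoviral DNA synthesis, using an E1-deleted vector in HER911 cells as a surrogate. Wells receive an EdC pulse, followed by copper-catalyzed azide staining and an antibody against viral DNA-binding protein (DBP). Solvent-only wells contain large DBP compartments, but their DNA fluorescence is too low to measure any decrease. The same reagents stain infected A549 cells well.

**Likely cause.** EdC does not usefully label adenoviral DNA in HER911 cells, and moving to HEK293 will not help. The kinases that activate the analog may be responsible, although this is unproven. More copper or azide cannot compensate for missing incorporation.

**Remedy.** Replace both the nucleoside and the dye.

1. Pulse with 50 µM 5-vinyl-2′-deoxyuridine (VdU) between hours 16 and 20 of infection.
2. Treat with 3% paraformaldehyde (15 minutes), 25 mM ammonium chloride (10 minutes), and 0.5% Triton X-100 (5 minutes).
3. Detect DBP with a red or far-red secondary antibody.
4. Stain for 4 hours at 37°C with fresh 50 µM acridine orange–6-methyl-tetrazine (AO-6MT) in PBS, without copper. Its intercalation drives the reaction, and standard tetrazine dyes are likely to leave the wells dark.

**Verification.** Before scoring compounds, confirm that DBP compartments in solvent-only wells are brighter than those in infected wells given probe but no VdU. Titrate VdU downward if it appreciably lowers infectious yield. Add AO-6MT only after fixation, because prolonged exposure of living VdU-labeled cells itself stalls replication.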